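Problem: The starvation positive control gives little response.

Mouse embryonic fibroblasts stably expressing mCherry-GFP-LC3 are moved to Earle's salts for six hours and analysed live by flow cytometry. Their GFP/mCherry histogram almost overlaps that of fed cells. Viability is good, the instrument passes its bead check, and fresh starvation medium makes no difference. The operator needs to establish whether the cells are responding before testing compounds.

Likely cause: The denominator may be shrinking. After acid quenches GFP, lysosomal enzymes break down mCherry, sometimes fast enough that the ratio conceals an active pathway.

Diagnosis: Overlay fed and starved histograms one colour at a time. If both shift down and bafilomycin A1 largely restores them, autophagic turnover is likely. Brief proteasome inhibition should not restore them. Do this first, because the effect varies among reporter lines and laboratories. If mCherry has not moved, the ratio is not at fault.

Remedy:

1. Starve and feed a matching line expressing mCherry-GFP without LC3 on the same plate, to measure nonspecific changes.
2. Divide starved by fed median intensity for each colour in each line.
3. Divide the LC3 line's value by the matching control value, and subtract the answer from 1.
4. Record the GFP result as autolysosome formation and the mCherry result as degradation. Positive values mean activation, and negative values mean inhibition.

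If neither score clears the variation among fed wells over three independent experiments, run a time course to find a better harvest time.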